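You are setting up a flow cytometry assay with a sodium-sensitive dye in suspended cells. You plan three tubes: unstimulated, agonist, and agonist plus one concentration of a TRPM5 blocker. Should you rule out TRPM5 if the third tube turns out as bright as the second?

No. A blocker can add signal itself, as 500 μM TPPO does in SBFI-loaded HGT-1 cells, where it obscures a real TRPM5 contribution. To learn whether your cytometry assay shares this fault, prepare blocker tubes with and without agonist at your chosen concentration and two dilutions. Run matched solvent, agonist and unstained blocker tubes alongside.

If a concentration expected to block shifts neither resting nor unstained fluorescence, compare the agonist's increments over blocker and over solvent as corroboration. If every blocking concentration shifts either, decide by verified knockdown or a different measurement.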